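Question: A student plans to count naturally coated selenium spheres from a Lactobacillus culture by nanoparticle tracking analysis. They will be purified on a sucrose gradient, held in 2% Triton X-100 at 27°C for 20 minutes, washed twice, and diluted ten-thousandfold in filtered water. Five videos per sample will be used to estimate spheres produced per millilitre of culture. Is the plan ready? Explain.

Model answer: Leftover sucrose could alter viscosity, but washing and such a large dilution make that negligible. The weaker assumption is that objects remain separate after their surfaces meet a supposedly gentle reagent. Gentleness toward proteins says little about colloidal stability, which can fail while most of a coating remains. The tracker scores each cluster as one object, so any clumping in Triton would lower the count and make the culture seem to produce fewer, larger spheres.

On bacterial selenium purified by sonication and octanol-water partitioning, 2% Triton can cause more aggregation than boiling 10% SDS, although it extracts less of the lipid-rich cap. SDS is an uncertain substitute, giving either no significant size change or progressive growth, for no established reason. Other laboratories' results are mixed, and gradient-purified particles may behave differently.

The student should therefore first process three independent batches with and without Triton. Lipid, protein and carbohydrate assays on the pellets will show what is removed. Counts, diameters and several electron microscope fields will separately test for aggregation. If Triton gives fewer tracks and more clusters, the yield should be measured without it.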